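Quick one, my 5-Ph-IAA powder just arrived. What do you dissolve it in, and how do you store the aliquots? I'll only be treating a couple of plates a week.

Dissolve it in anhydrous DMSO and keep the aliquots at −20 °C in the dark. I'd make a 10 mM master stock, which is 2.51 mg per mL, or about 2 mL for a 5 mg vial. Let the vial reach room temperature before opening, spin the powder down, and add the DMSO directly to avoid weighing a tiny amount. Vortex until it is clear.

Dilute some of that tenfold in DMSO to make a 1 mM working stock, and split it into 20 to 50 µL aliquots in amber or foil-wrapped tubes. At your pace, one aliquot a week is convenient, and a few thaws won't hurt. Keep the master stock in several tubes at −80 °C if you have space, where it should last about six months or longer, and make fresh working aliquots every month or two.

For AID2 in cultured cells, the usual final concentration is 1 µM, so add 1 µL of working stock per mL of medium just before use. Give the control the same 0.1% DMSO. The stock doesn't normally need filtering.

If you mean agar plates for yeast or worms, start at 1 to 5 µM and add it once the agar has cooled to about 55 °C. Pour small batches, store them wrapped at 4 °C, and use them within a couple of weeks.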